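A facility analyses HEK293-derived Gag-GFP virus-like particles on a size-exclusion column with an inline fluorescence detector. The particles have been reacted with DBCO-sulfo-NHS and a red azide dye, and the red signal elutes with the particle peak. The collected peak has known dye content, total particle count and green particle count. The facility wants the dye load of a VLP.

Extracellular vesicles elute in that peak too, so the detector sums two populations. Their share is f = 1 − green/total. If vesicles carry E dyes each and VLPs carry V, the background-corrected mean is M = fE + (1 − f)V. Therefore V = (M − fE)/(1 − f).

Reporting M as V assumes equal reactivity, which a common parent cell does not ensure. Obtain E by identically labelling mock-transfection vesicles, matched in vesicle concentration and culture history. Provided these represent the co-produced vesicles, fE matching M within error means that vesicles alone explain the red peak.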